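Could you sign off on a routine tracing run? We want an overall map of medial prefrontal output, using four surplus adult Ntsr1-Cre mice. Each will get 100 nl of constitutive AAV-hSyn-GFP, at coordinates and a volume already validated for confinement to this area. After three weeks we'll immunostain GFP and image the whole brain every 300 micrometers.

Spread into neighboring cortex is the common concern, but your validated injection settings address it.

I did pause at seeing a layer-selective line used far from where it was characterized, because letting such a line choose your cells can hand you an unexpected population. With Cre-dependent virus, prefrontal Ntsr1-Cre results are inconsistent across labs: sparse layer 5a cells innervating accumbens in GN220, or mainly layer 6 corticothalamic cells in a line listed as GN209, with the cause unresolved. That experiment calls for confirming the line, counterstaining layers, and checking both targets.

In yours, however, Cre chooses nothing. A constitutive virus expresses GFP in transduced neurons whether or not they contain Cre, so the line's pattern can't shape your map. Run it as written.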